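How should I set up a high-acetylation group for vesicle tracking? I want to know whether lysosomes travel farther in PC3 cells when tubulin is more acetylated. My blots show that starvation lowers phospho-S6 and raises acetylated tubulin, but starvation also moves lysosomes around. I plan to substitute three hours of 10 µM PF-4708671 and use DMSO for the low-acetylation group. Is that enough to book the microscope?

Best answer: Your groups may come out reversed, because this drug is expected to lower tubulin acetylation.

Starvation suppresses mTORC1, leaving S6K1 inactive and dephosphorylated at Thr389. PF-4708671 also stops catalysis, but it drives Thr389 phosphorylation up. Acetylation is thought to rely on dephosphorylated S6K1 in the cytoplasm, so the drug would shrink the very pool you hoped to enlarge.

Before imaging, run several doses for three hours and several exposure times at 10 µM, alongside matched DMSO and starved dishes. Blot for phospho-Thr389, phospho-S6, acetylated tubulin and their total proteins. Divide each acetylated-to-total tubulin ratio by the DMSO ratio, and label your groups from those values. Expect the drug to fall below one and starvation to rise above it, even though both reduce phospho-S6.

The drug evidence is limited to one cell line and the mechanism is inferred, so your own blot matters. Before attributing any change in movement to acetylation, also alter acetylation independently, since S6K1 inhibition could affect transport by other routes.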